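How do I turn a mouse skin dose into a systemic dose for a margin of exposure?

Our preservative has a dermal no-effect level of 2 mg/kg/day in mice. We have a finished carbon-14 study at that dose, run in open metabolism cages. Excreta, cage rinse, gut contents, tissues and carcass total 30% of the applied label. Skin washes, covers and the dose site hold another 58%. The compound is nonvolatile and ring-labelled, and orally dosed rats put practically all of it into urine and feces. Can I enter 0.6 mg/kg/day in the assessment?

Enter 0.6 mg/kg/day only as a lower bound, and measure exhaled label in dermally dosed mice before treating the margin as final.

Carbon breathed out as CO₂ was absorbed first, and open cages lose it. Mice can produce it from a nonvolatile, ring-labelled compound even when rats barely do. At a low skin dose it could be roughly a quarter of uptake, though evidence for that size is thin. Your missing 12% is large beside your 30%, so both the systemic no-effect dose and the margin may be substantially understated.

Repeat that dose in sealed, flow-through glass chambers, one mouse each, with the site protected. Pull the air through two isopropanol traps, then two 1 N NaOH traps, all on ice. Change them at 4, 8, 12 and 24 hours, then daily. Add the exhaled label to the absorbed sum, and multiply that fraction by 2 mg/kg/day.

Don't simply add the missing 12%, which could have gone elsewhere. Oral mouse data won't rescue the calculation either, since dermal exhalation can exceed them.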